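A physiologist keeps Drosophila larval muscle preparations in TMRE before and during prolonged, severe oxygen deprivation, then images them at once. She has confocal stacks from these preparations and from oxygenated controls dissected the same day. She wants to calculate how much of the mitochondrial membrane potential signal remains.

In hypoxic worms, including wild type, TMRE stains protein aggregates alongside polarized mitochondria. Spots occupying fraction f at r times the surrounding intensity I give an average of (1 − f)I + frI. The fractional excess, f(r − 1), can mask depolarization.

Whether flies behave likewise is uncertain, so inspect the slices first. If puncta appear, recover I by removing them, plus a margin of one resolution width, from the mitochondrial mask. Compare the remaining background-subtracted medians with identically processed controls, and count puncta separately. If none appear, keep the whole mask.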